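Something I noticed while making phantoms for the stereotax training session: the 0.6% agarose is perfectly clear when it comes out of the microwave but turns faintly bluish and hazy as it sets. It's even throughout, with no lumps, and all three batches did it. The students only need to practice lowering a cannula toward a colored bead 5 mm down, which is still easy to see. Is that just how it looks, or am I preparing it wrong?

That's just how agarose looks, and you're preparing it correctly. As it sets, the chains bundle into a network that scatters light, blue more strongly than red, so the clear liquid becomes faintly bluish and hazy. Coming out of the microwave perfectly clear shows that it dissolved fully, and an even haze in all three batches is what you'd expect.

Since the bead is easy to see, use them as they are. A few things will help on the day:

1. Store the phantoms sealed in the fridge so they don't dry and shrink, which would change the bead depth. Don't let them freeze.
2. Take them out about an hour beforehand so condensation doesn't obscure the view.
3. Have students move the cannula only vertically once it's in the gel, and keep a few spares, because old tracks remain and can steer the next attempt.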